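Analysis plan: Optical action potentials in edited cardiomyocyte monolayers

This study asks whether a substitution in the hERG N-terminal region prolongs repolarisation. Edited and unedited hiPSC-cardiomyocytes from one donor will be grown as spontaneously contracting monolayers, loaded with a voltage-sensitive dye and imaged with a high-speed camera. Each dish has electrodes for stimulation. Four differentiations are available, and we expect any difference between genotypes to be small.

The two primary endpoints will be APD90 during spontaneous rhythm and at 1 Hz, each tested at 0.025. If 1 Hz cannot control both genotypes, we will substitute the slowest rate that does. Relying on pacing alone could understate the effect, probably because evoked beats begin before the genotypes diverge in late-diastolic voltage.

Unstimulated activity will be imaged first. Every measurement will average at least ten consecutive stable beats, and slower pacing will be added where feasible. Faster rates will be secondary and reported with capture fractions, since monolayers with long action potentials can drop out from roughly 1.5 Hz.

A difference confined to spontaneous rhythm will prompt a cycle-length analysis. If the longer-APD genotype is slower, we will compare dishes within the shared range. Otherwise, rate will be considered an unlikely explanation.

APD20 and optical rise time will be supporting measures. Because the dye does not report absolute voltage, electrode recordings from sister cultures will supply take-off potential and upstroke velocity in both modes. These will test the diastolic explanation, which remains unproven.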